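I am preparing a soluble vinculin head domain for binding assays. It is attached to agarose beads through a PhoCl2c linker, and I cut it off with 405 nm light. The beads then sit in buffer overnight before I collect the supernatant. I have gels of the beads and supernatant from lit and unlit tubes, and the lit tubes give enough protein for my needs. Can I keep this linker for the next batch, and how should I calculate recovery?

A light-sensitive link is disconnected only when its pieces actually part, and illumination alone does not establish when that happens. This matters when a load-bearing protein must let go within seconds inside a cell. There, pulling cannot be assumed to hurry PhoCl2c along, and the AsLOV2-Zdk2 pair is preferable. Your beads sit overnight and you collect protein that has already left them, so nothing depends on rapid release under force. Carry on with PhoCl2c.

Save a sample of loaded beads, illuminate the rest as before, and keep the same overnight incubation. Mix gently during exposure so that the beads receive similar light. Pellet them, measure the supernatant volume, and determine the product concentration against standards on a gel.

Recovery is the moles of soluble product divided by the moles of fusion initially bound. Use moles because the released piece is smaller than the fusion. Keep an unlit tube to reveal leakage or proteolysis, and check that the product binds a known partner before using the batch.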